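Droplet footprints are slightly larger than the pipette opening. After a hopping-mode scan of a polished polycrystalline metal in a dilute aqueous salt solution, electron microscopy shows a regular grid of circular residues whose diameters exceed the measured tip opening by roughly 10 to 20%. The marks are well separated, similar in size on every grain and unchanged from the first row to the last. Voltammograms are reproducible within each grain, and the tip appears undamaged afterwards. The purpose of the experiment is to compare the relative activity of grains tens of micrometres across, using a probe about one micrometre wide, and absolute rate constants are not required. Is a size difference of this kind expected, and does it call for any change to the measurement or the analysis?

Yes, this is expected, and the measurement needs no change. The meniscus spreads a little beyond the opening as it wets the glass rim and the metal, so footprints 10 to 20% wider than the tip are normal. Yours are separate, stable through the scan and similar on every grain, which shows that differences in wetted area are not masquerading as differences in activity.

For relative activity, compare currents directly at a fixed potential, or compare the potentials needed to reach a fixed current. Report the median and spread for each grain, leaving out landings that touch a boundary, scratch or inclusion. With grains tens of micrometres across, you should have plenty left.

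If you quote current densities, use the mean footprint area, since using the tip opening would overestimate them by about 20 to 45%. Measuring ten to twenty marks across the map is enough. Dried residues only approximate the wetted area, but a common scale factor cannot alter the ranking.

Save the micrographs before rinsing the sample, because the residue grid is an excellent guide for matching each voltammogram to its grain on an orientation map.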